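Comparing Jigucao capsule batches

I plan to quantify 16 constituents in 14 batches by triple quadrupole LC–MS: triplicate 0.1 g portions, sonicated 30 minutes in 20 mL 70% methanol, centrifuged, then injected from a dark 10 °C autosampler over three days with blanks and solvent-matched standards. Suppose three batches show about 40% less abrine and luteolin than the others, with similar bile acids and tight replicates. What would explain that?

Your three-day queue is worth considering, since decay could make late-injected batches look poor. However, it would have to remove about 40% of both an N-methylated tryptophan and a flavone. Both should be reasonably stable in 70% methanol, in the dark at 10 °C, where I would roughly expect losses of a few percent. Decay would also produce a gradual trend with injection time instead of three distinct low batches, which your run log will show.

Solvent-matched standards don't correct ion suppression, but these batches share a formulation. Suppression would have to be much stronger in just three of them and affect two compounds with different retention times while sparing the bile acids. That is unlikely, and a post-extraction spike into one low and one normal batch would check it. Similar bile acids also argue against a general weighing or dilution error.

The likeliest explanation is a real batch difference in the plant-derived material. Abrine points to the Abrus herb, and luteolin is also botanical, whereas the bile acids come from separately added animal ingredients. Those three batches probably contained weaker herb or less of its extract, owing to source, harvest, plant parts or processing. Check whether they share a herb lot and whether other Abrus constituents fall with them.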